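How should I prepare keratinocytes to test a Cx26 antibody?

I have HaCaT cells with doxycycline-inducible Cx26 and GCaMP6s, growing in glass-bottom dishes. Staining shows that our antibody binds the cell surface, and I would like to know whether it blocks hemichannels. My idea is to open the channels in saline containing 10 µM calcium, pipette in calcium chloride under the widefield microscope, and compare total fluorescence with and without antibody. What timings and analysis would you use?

Start from 60 µM Ca2+ instead of 10 µM, and make sure untreated cells give a two-phase response before using any antibody.

When calcium returns, these cells should show a brief spike within 20 seconds, then a broad wave peaking at 2–3 minutes. The wave supplies most of the integrated signal. Although lower calcium favors channel opening, preincubation at even 20 µM can abolish the wave, leaving little signal for your antibody to reduce.

1. Induce for about 24 hours, because uncontrolled expression of leaky channels kills cells.
2. Prepare confluent dishes for untreated, antibody, uninduced and 100 µM flufenamic acid conditions. Add a known selective blocker if you have one.
3. Equilibrate in 60 µM Ca2+ for 15 minutes at room temperature.
4. Image a 20-second baseline at one frame per second, raise Ca2+ to 2 mM, and continue for ten minutes.
5. Add about 0.4 µM ionomycin. Its peak should clearly exceed both earlier peaks, showing that GCaMP6s was unsaturated. Use each dish once.
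6. Average ΔF = F − F0 across cells, where F0 is baseline fluorescence. Divide by peak ionomycin ΔF and integrate from calcium addition until just before ionomycin.

If untreated cells only spike, check the starting calcium and confirm that the final level exceeds roughly 0.5 mM before deciding that the channels are inactive. If antibody traces fall below baseline, their area no longer measures calcium load, so cross-check by dye uptake. Even well-behaved areas may not scale linearly with channel activity.

The wave may be amplification by intracellular stores that drain during severe calcium deprivation, but this is untested. Evidence on where it fails is also thin. Try 20, 60 and 100 µM in your line, and keep the concentration that best separates blocked from unblocked dishes.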